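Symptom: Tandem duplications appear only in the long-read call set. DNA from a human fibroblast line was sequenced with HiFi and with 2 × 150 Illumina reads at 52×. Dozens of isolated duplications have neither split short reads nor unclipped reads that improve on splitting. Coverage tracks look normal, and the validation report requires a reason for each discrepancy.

Entering "identical repeat copies" would probably mislabel most of them. Such junctions are commonly distinctive but badly sequenced, while noisy reads and other copies keep coverage looking normal.

Build an accurate long-read consensus of each variant allele. Score all its 150-base breakpoint-spanning windows against the reference with and without the duplication, and take the share that prefer the duplication. Then count real Illumina reads matching the consensus perfectly across the breakpoint. A share under 0.3 indicates an uninformative junction. At 0.5 or more, fewer than five perfect reads suggests poor sequencing, whereas plentiful ones call for checking software thresholds.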